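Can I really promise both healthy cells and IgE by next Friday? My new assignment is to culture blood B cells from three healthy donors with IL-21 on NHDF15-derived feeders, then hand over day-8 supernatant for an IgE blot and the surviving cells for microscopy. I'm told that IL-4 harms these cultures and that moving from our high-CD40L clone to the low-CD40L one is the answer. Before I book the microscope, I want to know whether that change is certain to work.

The change works in this system, but it reduces the loss rather than abolishing it. With IL-4 present, the low-CD40L clone gives better survival and expansion over the first week than the high clone, and it gives IgE by day 8. IL-4 still lowers viability and yield, so I shouldn't promise the numbers an IL-4-free culture would deliver.

Differences between the clones other than CD40L could contribute to the advantage. That doesn't alter my choice, since I get the benefit by using the clone. Dropping IL-4 altogether would avoid the penalty, but it would leave me with no IgE to blot. Adding extra as a survival factor, mouse fashion, would be a mistake, because even 1 ng/mL costs these cells viability.

My medium will be RPMI-1640 with glutamine, plus 10% FBS, 55 μM 2-mercaptoethanol, 10 mM HEPES, 1 mM sodium pyruvate and 1% penicillin/streptomycin. The day before the blood arrives, I'll put about 4,000 low-CD40L feeders into each well of a 96-well plate. That density roughly doubles yield over 1,000 feeders when IL-4 is absent. In my wells the gain will be smaller, and I'll give up some viability for it.

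On day 0, each well gets 1,000 CD19+ cells, 10 ng/mL IL-21 and its only dose of IL-4. The starting range is 0.1–1 ng/mL, and I'll take 0.5. On days 3 and 5, I'll exchange half the medium, topping up IL-21 alone. On day 8, I'll collect the supernatant and count live and dead cells before passing them on.

The low clone's IgE advantage is an early one, which suits this deadline. I'll book the microscope for Friday, tell my colleague to expect fewer cells than from a plain expansion, and plate all three donors on low-CD40L feeders with a single 0.5 ng/mL dose of IL-4.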